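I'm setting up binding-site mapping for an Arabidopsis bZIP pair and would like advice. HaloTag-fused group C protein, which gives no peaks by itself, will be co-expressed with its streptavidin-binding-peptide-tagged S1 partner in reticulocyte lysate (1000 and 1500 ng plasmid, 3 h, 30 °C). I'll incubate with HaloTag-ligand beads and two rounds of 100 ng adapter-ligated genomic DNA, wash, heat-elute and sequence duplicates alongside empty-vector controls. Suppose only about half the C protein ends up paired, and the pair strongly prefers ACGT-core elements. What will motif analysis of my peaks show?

The translated proteins can end up as C–S1 heterodimers, unpaired or self-paired C, and S1 without C. The beads capture HaloTag, retaining both paired and unpaired C. Unpaired C occupies bead capacity, but since it gives no peaks alone, it should add no competing motif. Half pairing therefore costs roughly twofold in active protein, which may lose weak sites without changing the preferred sequence.

S1 homodimers could bind related elements, but they lack HaloTag and should leave in the washes with their DNA. To shape the motif, they would need to stick to the beads at levels approaching the specifically captured heterodimer, which is unlikely.

DNA held by the heterodimer survives washing, is released by heat and amplifies through its adapters. Fragments sticking directly to beads are accounted for by the empty-vector control. If the library retains native methylation, some methylated ACGT sites may be left behind, but Arabidopsis has abundant unmethylated sites to reveal the preference.

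Motif analysis should therefore show a strongly enriched ACGT-core motif near peak summits, probably resembling a G-box (CACGTG), C-box (GACGTC) or hybrid such as TGACGTG, depending on the pair's flanking preferences. It can be attributed to the heterodimer. Incomplete pairing will not produce a second motif or limit the motif to half the peaks.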